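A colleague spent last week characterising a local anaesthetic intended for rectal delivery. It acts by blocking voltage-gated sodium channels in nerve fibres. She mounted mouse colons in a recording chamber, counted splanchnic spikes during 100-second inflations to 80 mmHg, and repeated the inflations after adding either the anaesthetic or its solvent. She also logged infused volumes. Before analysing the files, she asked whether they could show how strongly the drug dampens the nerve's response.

**Review:** They can. Short inflations become misleading when a drug works through neuropeptide release, because substance P contributes little or nothing to the firing they produce. Revealing that contribution takes prolonged distension at high pressure. This anaesthetic acts on the sodium channels that carry the spikes, so its effect does not depend on any peptide being released.

She should analyse the recordings as planned: subtract resting activity, scale each response to its pretreatment value, and compare curve areas against the solvent group. The volume logs will let her check compliance.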